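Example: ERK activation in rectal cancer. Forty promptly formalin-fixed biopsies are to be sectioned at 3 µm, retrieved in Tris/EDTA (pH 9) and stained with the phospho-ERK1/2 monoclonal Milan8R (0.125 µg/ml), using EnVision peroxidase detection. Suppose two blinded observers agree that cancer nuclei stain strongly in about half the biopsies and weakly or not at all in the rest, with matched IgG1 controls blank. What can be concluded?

Interpreting the stain depends first on whether it reports phosphorylation. Retrieval exposes many epitopes, and the antibody could conceivably bind unphosphorylated ERK or another nuclear protein. A blank IgG1 control does not exclude this, because it tests only nonspecific immunoglobulin binding and detection background. However, Milan8R is directed at the dually phosphorylated activation loop and is used here at a low concentration, which disfavours weak cross-reactions. ERK itself is broadly expressed, so binding regardless of phosphorylation should stain most tumours, commonly including their cytoplasm. To produce this result, an unintended target would have to bind strongly and be abundant in the nuclei of only half the cancers. That is much less likely than differing ERK phosphorylation. A phosphatase-treated serial section would provide simple confirmation.

The weak cases could instead have lost phosphate before fixation. That can be substantial in ischaemic, slowly fixed resections, but small, promptly fixed biopsies leave little opportunity for it to erase strong staining in half the series. Positive stromal or endothelial cells beside negative cancer cells would offer further reassurance in individual cases.

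The reasonable conclusion is that these rectal cancers differ markedly in nuclear phospho-ERK1/2, with about half showing strong ERK activation in the sampled tissue. This is a semiquantitative reading of the activating phosphorylation at the time of biopsy. Weak staining does not establish inactivity throughout a tumour, and strong staining does not by itself identify a RAS or BRAF mutation, dependence on ERK or response to treatment.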